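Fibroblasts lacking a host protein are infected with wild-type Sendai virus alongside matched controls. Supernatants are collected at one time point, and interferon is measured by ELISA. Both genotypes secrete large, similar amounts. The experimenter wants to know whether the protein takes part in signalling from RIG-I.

Secreted interferon reflects both host signalling and the virus, whose C and V proteins antagonise the response. A partial contribution can be invisible with this virus even when induction is strong. Antagonism is a plausible but unproven explanation, and the evidence comes from one adaptor in mouse fibroblasts.

Because the result depends on the stimulus, vary that first. Run wild-type Sendai beside established C- or V-deficient strains at matched dose and time. Add Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, which brings no viral proteins.

The signal then divides among IRF3, IRF7 and NF-κB, and one branch can fail while another works. Therefore, measure IRF3 dimers, follow IRF7 through non-α4 IFNα transcripts and secreted IFNα from early times, and assess NF-κB through IL-6 and IκBα transcripts.

Since cell lines can differ beyond the deleted gene, restore the protein and retest with a stimulus that exposed a defect. Rescuable defects with several stimuli support a contribution. Normal responses throughout support dispensability in these cells, although redundancy remains possible.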